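It is easy to read agreement among repeated simulations of a ring-shaped peptide as proof that they have found its preferred shape. Yet all may be stuck behind one barrier, which requires neighbouring bonds to rotate together. A different simulation protocol can settle on another shape.

Evolutionary dates can be just as deceptive. With one distant fossil for calibration, resampling an alignment gives a tight interval, but reprocessing the sequences can move the age far outside it. In both cases, the repeats inherit the choice that matters.

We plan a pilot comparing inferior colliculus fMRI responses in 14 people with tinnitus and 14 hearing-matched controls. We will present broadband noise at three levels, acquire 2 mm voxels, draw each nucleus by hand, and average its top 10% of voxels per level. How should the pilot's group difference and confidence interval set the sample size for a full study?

This interval also comes from repeats that share one procedure, so it omits that procedure's contribution.

| Case | Repeated | Held constant |
|---|---|---|
| Peptide | Runs | Protocol |
| Lineage | Resamples | Sequence processing |
| Pilot | Participants | Outlining and voxel rule |

The full study could thus be sized for a difference that only one analysis yields. Specifically, a tinnitus increase found with hand outlines and top voxels can fade when the same scans are analysed with a template and one voxel set. Sparse evidence points mainly to the outline, which can affect patients more than controls. Neither the cause nor the more accurate outline is known.

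Before calculating a sample size, designate a primary analysis and prepare both blind hand masks and a template mask. In each, take the top 10% by each level's t-statistic and, separately, by one omnibus F-test. If the four differences agree, plan conservatively around the smallest, allowing for its interval. If they diverge, compare mask volume, registration and signal-to-noise between groups before committing to recruitment.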